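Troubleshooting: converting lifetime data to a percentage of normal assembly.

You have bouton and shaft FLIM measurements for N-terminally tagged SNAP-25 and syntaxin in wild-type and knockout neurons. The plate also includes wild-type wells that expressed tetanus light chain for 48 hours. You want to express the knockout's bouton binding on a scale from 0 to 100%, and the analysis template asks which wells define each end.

Tetanus light chain cuts VAMP2, leaving both labelled proteins intact, so those wells cannot define zero. Their cis complexes clear, but SNAP-25 and syntaxin remain roughly a tenth bound in boutons, probably as binary complexes. Subtracting that would erase real binding and could make a partial defect look complete.

Set zero with donor-only cells fitted identically. At matched acceptor expression, report 100 × (knockout − zero)/(untreated wild type − zero). List the silenced wells separately, expecting near-background shafts and bouton values close to the untreated bouton-minus-shaft difference.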